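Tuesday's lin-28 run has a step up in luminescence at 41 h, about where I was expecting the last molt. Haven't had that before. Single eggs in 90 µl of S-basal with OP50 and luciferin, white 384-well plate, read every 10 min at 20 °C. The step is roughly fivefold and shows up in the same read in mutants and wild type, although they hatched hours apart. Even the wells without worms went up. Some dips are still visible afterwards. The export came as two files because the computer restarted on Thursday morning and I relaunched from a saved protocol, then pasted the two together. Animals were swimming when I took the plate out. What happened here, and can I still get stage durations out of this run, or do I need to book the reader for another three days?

The relaunched protocol almost certainly had a different gain or integration time. A jump in every well at once, including those without worms, comes from the reader, and 41 h after a Tuesday start fits Thursday morning. You can probably keep the run.

Check that the step falls exactly at the join, then compare the two file headers for gain, integration time, aperture and read height. Check the clock times too, because pasting may have hidden the downtime and shortened whichever stage spanned it.

Rebuild the time axis from those timestamps, leaving the gap as missing data. Subtract each file's own background using the wormless wells, then scale the second file by the ratio of integration times or, if gain changed, the median after/before ratio in animals feeding on both sides. Do this before smoothing or detrending, or the step can create a false molt. If the later readings saturated, call the dips by eye.

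Stages with both boundaries visible are usable, even across the join. A boundary inside the gap is only known to within that gap. Since lin-28 animals usually molt three times, use wild type to check that you can still detect a fourth.

I'd only rebook if the outage hid the last molt in many animals, or was long enough for the plate temperature to drift.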